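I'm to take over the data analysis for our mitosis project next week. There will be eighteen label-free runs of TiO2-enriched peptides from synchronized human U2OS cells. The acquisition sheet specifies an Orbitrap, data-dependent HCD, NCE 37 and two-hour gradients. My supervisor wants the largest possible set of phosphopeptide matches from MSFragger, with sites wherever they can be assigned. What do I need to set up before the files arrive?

NCE 37 is the line on that sheet that matters. At that energy, much of the phosphate will be gone from the fragments. My instinct is to cover both outcomes with a hybrid search, keeping variable phosphate and adding labile offsets. That would be fine at NCE 25, but for human label-free data at 35–37, offsets alone give roughly 15% more matches than hybrid and 30% more than variable phosphate alone.

So my first job is to take phosphate out of the variable modification table. Next I'll enable labile mode and enter 0, 79.96633, 159.93266 and 239.89899 Da as offsets, limited to S, T and Y.

I'll switch on delta mass localization and give a fragment remainder of −18.01056 Da, the net change after gaining phosphate and losing phosphoric acid. Plain water loss weighs the same, so neutral loss removal stays on. The diagnostic and peptide remainder boxes stay blank. I'll have the shifts reported as variable modifications, validate with Percolator and cut at 1% FDR.

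Sites need their own step. An offset of 159.93266 Da tells me that there are two phosphates without telling me where they sit. I'll run PTMProphet in lability mode, leaving out the phosphoric acid neutral loss.

I can't assume that multiply phosphorylated peptides will fare as well as under hybrid, so I'll search the first three files four ways, with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3. For each, I'll tally matches, peptides and confidently localized sites, keeping singly and multiply phosphorylated peptides apart. If 0:3 leads and costs no sites, all eighteen runs get it. Otherwise I'll use the best hybrid, or conventional if that leads. If time runs out for the comparison, I'll go fully labile.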